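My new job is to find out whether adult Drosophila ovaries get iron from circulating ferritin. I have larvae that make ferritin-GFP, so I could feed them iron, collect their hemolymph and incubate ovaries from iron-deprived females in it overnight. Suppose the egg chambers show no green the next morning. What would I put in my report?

I could only report that I saw no tag. In cultured larval prothoracic glands starved of iron by AGBE knockdown, such hemolymph relieves the starvation signs with no detectable GFP, probably through ferritin. Whether ovaries behave likewise is unsettled, but if so, I'd be discarding a real iron source.

I'll therefore measure iron in washed ovaries after incubation with iron-fed donors' hemolymph, iron-depleted donors' hemolymph or medium alone. If they gain iron, I'll remove ferritin from the hemolymph and see whether the gain disappears before naming a carrier.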